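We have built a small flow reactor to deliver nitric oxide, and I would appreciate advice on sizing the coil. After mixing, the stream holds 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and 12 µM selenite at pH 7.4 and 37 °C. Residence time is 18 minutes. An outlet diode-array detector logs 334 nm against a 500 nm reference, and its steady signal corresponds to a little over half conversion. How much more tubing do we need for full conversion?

Measure at shorter residence times before adding any tubing. Your detector sees the mixture at only one age, and by 18 minutes it is probably seeing secondary products. With this recipe, GSNO is essentially spent after five or six minutes. Product absorbance then climbs to a steady level that the 500 nm reference cannot cancel, making full conversion resemble about half.

1. Pump GSNO alone at its final dilution to obtain A_start, where A = A334 − A500.
2. Restore the reagents and vary total flow or coil length, keeping the mixing ratios fixed. Cover the early minutes in half-minute steps and continue out to 18, saving a full spectrum once each setting stabilizes.
3. Plot A against residence time and estimate conversion at the dip as (A_start − A_min)/A_start. If the curve rises afterward, true conversion is at least this high.
4. Confirm that the 334 nm band is absent there, and watch unreferenced A480 for product growth.

Size the coil for the earliest time at which that band is gone. You will probably need less tubing.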